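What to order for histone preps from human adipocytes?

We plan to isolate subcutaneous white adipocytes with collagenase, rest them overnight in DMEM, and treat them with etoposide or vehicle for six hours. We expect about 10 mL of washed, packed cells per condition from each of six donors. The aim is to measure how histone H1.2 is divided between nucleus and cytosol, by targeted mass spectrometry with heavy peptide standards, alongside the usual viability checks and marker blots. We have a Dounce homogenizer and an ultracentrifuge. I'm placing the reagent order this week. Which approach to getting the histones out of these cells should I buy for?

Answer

The choice depends on what each reagent would do to the location of H1.2 before you measure it. A typical histone kit lyses cells in detergent, discards the supernatant and extracts the nuclei, which throws away one of your two pools. You could keep that supernatant, but detergent also opens the nuclear envelope and mitochondria, and would emulsify some of your nearly 10 mL of fat. Mature adipocytes break easily in a Dounce, so you can do without it. Keep salt low too, since H1 leaves chromatin more readily than core histones do.

Crude collagenase brings proteases that could clip H1 tails, but it meets intact cells and is washed away a day before lysis, so ordinary inhibitors should suffice. Etoposide can eventually cause apoptotic nuclear leakage, though extensive death at six hours is unlikely in these nondividing cells, and your viability checks and blots address it.

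Chilling matters more. Besides slowing proteolysis, it stiffens the fat, and adipocyte nuclei lie pressed against the droplet. They can float away in the fat cake, shrinking your nuclear pool and inflating the apparent cytosolic share. Heavy peptides added later cannot correct that loss, and the recovered fractions could still look perfectly pure.

I would buy for detergent-free fractionation followed by acid extraction: sucrose, HEPES, KCl, magnesium chloride, protease inhibitors, sulfuric acid, TCA and acetone. Homogenize briefly at room temperature, pellet the nuclei, draw off the liquid beneath the fat, and then chill both. Ultracentrifuge the liquid to obtain cytosol. Extract both fractions with 0.2 M sulfuric acid, precipitate with about 25% TCA, wash with acetone and digest with your standards. Sulfuric acid also recovers core histones, which will reveal chromatin contamination of the cytosol.

I'm fairly confident in that chemistry and less sure of nuclear yield, so on the first prep compare DNA in the nuclear pellet with DNA in an aliquot of starting cells, and scale the nuclear pool accordingly in later preps if losses are substantial.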